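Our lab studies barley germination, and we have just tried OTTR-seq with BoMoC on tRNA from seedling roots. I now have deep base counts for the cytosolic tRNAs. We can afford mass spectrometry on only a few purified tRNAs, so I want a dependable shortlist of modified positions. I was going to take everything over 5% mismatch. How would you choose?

I would set a higher bar for G and C, or you may spend that budget on background. In archaeal libraries made this way, apparently unmodified G and C commonly top 5%. Such errors are systematic, so they survive replication and, with deep coverage, even base-specific testing.

Start with **over 10% for G/C and over 5% for A/U**. Those values were chosen empirically in archaea and need recalibrating for barley. Exclude precursors, then plot mismatch rates on a log axis in four panels, one per reference base. Color the known plant modification sites separately. Wherever much of the remaining background lies over the line, raise that base's cutoff. Make sure strong signals like m²₂G26 still pass.

Also require significance. With k mismatches among n reads, use p = BetaCDF(t; k + 1, n − k + 1), where t is the panel's 75th-percentile rate, and accept Benjamini–Hochberg adjusted p < 0.05.

Shortlist sites meeting both requirements. Hold significant sites with lower rates in a moderate-confidence reserve, because partial modifications can fall there.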